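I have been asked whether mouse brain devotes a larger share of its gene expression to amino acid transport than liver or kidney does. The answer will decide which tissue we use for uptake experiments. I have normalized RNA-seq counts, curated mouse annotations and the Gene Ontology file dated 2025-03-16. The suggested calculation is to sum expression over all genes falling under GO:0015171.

My sum will only mean transport if the genes in it are transporters. Taking everything under the root assumes that every is_a link is biologically true, and curation of the genes gives me no assurance about that.

In this file, one route leads down to GO:0004970, the glutamate-gated ion channels. They bind glutamate and let inorganic ions through. Since they are expressed mainly in the nervous system, including them would raise the brain total selectively. More replicates would only make me more confident in a biased number.

So I will settle the gene set before touching the counts. I will print each descendant term with its definition and directly annotated genes, and mark those that do not imply movement of an amino acid across a membrane. After locating the faulty links, I will define allowed terms as the full subtree minus the misplaced branches. A gene qualifies if it has at least one valid direct annotation among those terms.

I cannot yet say whether this changes the tissue ranking. Computing totals with both sets will show me.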